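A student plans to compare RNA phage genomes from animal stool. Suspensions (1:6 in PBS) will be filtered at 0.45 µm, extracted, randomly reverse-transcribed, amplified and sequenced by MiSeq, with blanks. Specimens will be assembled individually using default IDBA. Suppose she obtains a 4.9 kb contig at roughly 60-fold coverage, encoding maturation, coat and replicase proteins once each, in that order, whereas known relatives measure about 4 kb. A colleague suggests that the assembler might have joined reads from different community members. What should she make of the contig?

The numbers give us a way to size up your colleague's concern. A 4.9 kb contig at 60-fold coverage represents about 300 kb of sequence, or roughly 1,200 reads if they are 250 bases long. A new read starts about every four bases, so a typical position is crossed by dozens. The extra 900 bases alone account for roughly 200 reads, far more than an occasional amplification chimera would supply.

To join different genomes, IDBA needs shared sequence on the scale of its k-mers, tens of identical bases. Divergent RNA phages rarely offer that. Close strains do, but they would join at corresponding positions, giving a mosaic of ordinary length. Two genomes joined end to end would approach 8 kb, and partial joins would usually duplicate or break genes. A false join that adds 900 bases while leaving exactly one maturation, coat and replicase gene in order is unlikely.

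An unrelated fragment attached to one end could preserve that order, and random amplification makes coverage uneven enough for an average to hide a weak junction. Mapping the reads back would expose this as a sharp trough without spanning pairs, but nothing described suggests one. Nor is the length prohibitive, since it is only about 20% above that of the known relatives.

She should treat the contig as a real, unusually long RNA phage genome, possibly incomplete at its ends. After routine read mapping and a look at the blanks, she can include it in her comparison and see where the extra sequence lies.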